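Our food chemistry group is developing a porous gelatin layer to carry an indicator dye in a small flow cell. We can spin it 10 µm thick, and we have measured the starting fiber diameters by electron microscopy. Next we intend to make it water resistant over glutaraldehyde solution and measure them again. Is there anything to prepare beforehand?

Best answer: Prepare a polyvinylpyrrolidone (PVP) fiber mat around 175 µm thick, and spin the gelatin onto that. Unprotected fibers can merge in the damp chamber, costing you surface area. Treat the layers together for 90 minutes over 25% glutaraldehyde, sealed inside a hood. The PVP seems to soak up moisture as it turns to film, leaving the gelatin fibrous. Secure the dry stack in your holder, then dissolve the backing, quench with glycine, and rinse before dyeing. This application is untested, so compare diameters with and without PVP.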